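Does unchanged signal mean unchanged binding? Removing the gene-activating cofactors CBP and p300 can make cells produce more of an introduced protein. That surplus possibly masks weaker attachment to chromosomes, so the cofactors look unnecessary. The general hazard is an intervention that also changes something the measurement is built on.

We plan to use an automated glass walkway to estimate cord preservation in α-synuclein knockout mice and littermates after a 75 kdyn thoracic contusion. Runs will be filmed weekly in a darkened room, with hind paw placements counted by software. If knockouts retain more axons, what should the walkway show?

Our measurement also rests on something the intervention can change, so signal and substance may diverge. Paw placements are the binding signal, and dopamine drive is the protein supply. On the Basso Mouse Scale, knockouts can lose about two points relative to controls despite better axon sparing and normal activity, probably from weak drive. Suspect that the walkway will also understate preservation, although this is untested.

Protein supply can be measured and matched, whereas drive is more easily bypassed.

1. On days 7 and 14, record drug-free runs and Basso scores in both genotypes.
2. Inject the D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally.
3. Repeat both measurements from 15 minutes, and check movement time.
4. Read a knockout-only gain without general stimulation as support for underdriven, surviving circuits.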